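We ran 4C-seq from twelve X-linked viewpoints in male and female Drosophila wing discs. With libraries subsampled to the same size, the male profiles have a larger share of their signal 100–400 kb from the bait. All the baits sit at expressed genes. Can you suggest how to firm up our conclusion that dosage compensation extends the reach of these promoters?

Control for homolog pairing first, because subsampling cannot. The female X copies pair, while the solitary male X is probably floppier, which could broaden your profiles without any chromatin change. Simulate two tethered polymers, then let them refold apart without tethers, keeping chromatin states fixed. Merely dropping inter-homolog contacts misses the refolding. Extract virtual 4C profiles at your baits and compare the unpaired-to-paired ratio with your male-to-female ratio. Since this effect is a model prediction, add baits in silent chromatin. Similar broadening there would be consistent with lost pairing.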